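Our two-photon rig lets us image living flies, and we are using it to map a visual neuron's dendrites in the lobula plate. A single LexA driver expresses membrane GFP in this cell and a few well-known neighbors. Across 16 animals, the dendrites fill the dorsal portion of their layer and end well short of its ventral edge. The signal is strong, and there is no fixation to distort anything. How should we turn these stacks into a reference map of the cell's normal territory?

Animals carrying the same driver share whatever that driver does to neuronal growth. Live imaging avoids fixation artifacts, but a stunted dendrite would still look bright and short in all 16 flies.

Measure arbor width as a fraction of layer width, locating the edges against a neuropil label. Then compare the well-known neighbors with the same types in other lines. If several are shortened only with your driver, suspect it.

Above all, find your neuron with an unrelated LexA driver, using the same reporter and imaging protocol, or in electron microscopy from another genotype. Match its soma, tract and axon terminals, leaving dendritic extent aside.

Publish the dorsal territory if it is reproduced, and the full territory if the same cell fills the layer. Otherwise mark the map as putative, from 16 flies of one line, and possibly too small, and model both extents.

Evidence for such shortening is sparse and comes from split-GAL4, with the cause untested. Your dorsal arbor could be entirely normal, and these comparisons are how you find out.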